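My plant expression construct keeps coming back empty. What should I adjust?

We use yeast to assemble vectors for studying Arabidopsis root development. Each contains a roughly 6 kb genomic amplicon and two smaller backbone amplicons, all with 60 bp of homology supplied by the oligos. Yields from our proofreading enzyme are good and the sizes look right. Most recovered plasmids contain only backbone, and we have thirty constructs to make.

Best answer: Most people would add more insert, trusting its clean band. That helps little if the insert lacks its terminal homology. Long PCR products can be missing those few dozen bases without visibly shifting, leaving yeast to circularize the backbone alone.

You can find out with another PCR:

1. Make primers about 20 bases long for the outer edges of every overlap. The cloning oligos would put lost bases back and hide the fault.
2. Amplify a dilution of each purified fragment, alongside a template-free blank and a correct construct, if available.
3. When the construct works but the fragment fails, switch polymerase and start again from the original template. PrimeSTAR GXL is worth trying even if its error rate is higher. When neither works, troubleshoot the reaction.
4. Retest, then assemble with around 50 fmol of each piece.

A positive result doesn't mean every molecule is whole, so expect some empties. This approach is not widely validated, so compare your proportion of complete clones before and after, and sequence the finished vectors.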